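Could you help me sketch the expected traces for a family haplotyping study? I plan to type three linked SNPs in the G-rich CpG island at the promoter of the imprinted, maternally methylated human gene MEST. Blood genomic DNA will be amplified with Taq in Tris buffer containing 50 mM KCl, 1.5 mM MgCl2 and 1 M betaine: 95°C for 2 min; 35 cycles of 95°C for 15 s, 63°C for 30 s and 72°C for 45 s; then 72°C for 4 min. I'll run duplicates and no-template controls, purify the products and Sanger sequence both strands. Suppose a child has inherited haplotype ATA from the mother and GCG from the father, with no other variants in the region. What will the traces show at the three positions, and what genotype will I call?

Sanger traces show whichever templates the PCR copied, so a heterozygote gives double peaks only if both alleles amplify comparably. G-rich DNA like the MEST promoter can fold into G-quadruplexes, which your 50 mM potassium stabilises and which stall Taq. Methylation makes this template harder to melt and can favour the blocking structures, so the maternal copy is at a disadvantage. The unmethylated paternal copy takes over in the early cycles, and 1 M betaine is unlikely to prevent that.

I would therefore expect single G, C and G peaks, with the maternal A, T and A faint or absent. You would call GCG/GCG, although the child is really ATA/GCG. Duplicates and both strands will agree because they share the same bias, and the blanks will be clean.

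Before typing families, try a potassium-free buffer with stronger denaturation on a known heterozygote. You can also digest an aliquot with HpaII before PCR, provided the amplicon contains a site. This cuts the paternal template and should reveal the hidden ATA haplotype.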